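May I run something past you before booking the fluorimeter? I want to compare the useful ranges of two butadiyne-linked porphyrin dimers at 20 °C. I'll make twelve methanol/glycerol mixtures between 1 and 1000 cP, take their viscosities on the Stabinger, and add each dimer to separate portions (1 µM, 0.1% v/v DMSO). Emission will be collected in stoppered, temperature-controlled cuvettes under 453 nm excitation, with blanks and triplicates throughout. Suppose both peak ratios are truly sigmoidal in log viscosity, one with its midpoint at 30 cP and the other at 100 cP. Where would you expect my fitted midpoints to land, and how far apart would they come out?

Your viscosity axis comes from the Stabinger and your ratios come from separate dyed portions, so the question is whether those are effectively the same liquid. The dye at 1 µM is negligible, which leaves the DMSO. It's about 2 cP, so it would thin the thickest mixture most. Treating log viscosity as roughly additive, 0.1% multiplied by ln(1000/2) gives a drop of about 0.6%, and nearer 0.3–0.4% around your midpoints. Even several times that would move a midpoint by only about 1 cP. Both dimers also get the same addition, so the shift essentially cancels in their separation.

Twelve mixtures spread evenly in log viscosity give you a point about every 0.27 log units, with both midpoints at least a decade inside the range. Stoppers and temperature control should hold the viscosities steady, provided the Stabinger is also at 20 °C.

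I'd book the fluorimeter. Your fitted midpoints should land at about 30 and 100 cP, within fitting error, which puts them a factor of 3.3, or 0.52 log units, apart.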